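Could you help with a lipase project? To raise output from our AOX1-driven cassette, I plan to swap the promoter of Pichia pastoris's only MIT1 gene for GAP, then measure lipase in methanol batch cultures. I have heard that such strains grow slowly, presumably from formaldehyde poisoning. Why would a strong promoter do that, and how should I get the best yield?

They do grow slowly. On methanol, one GAP-driven copy makes too little Mit1, and alcohol oxidase transcripts fall. Your poisoning explanation is less secure: formaldehyde lingers and could be harmful, but a shortage of assimilating enzymes might also account for the slow growth.

Two GAP-driven copies restore growth, though they do not restore the normal response to methanol concentration or guarantee more lipase. Grow three verified two-copy clones beside your native-promoter producer for several days on methanol alone, at your working concentration, and assay lipase. Switch only if growth matches and yield improves.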